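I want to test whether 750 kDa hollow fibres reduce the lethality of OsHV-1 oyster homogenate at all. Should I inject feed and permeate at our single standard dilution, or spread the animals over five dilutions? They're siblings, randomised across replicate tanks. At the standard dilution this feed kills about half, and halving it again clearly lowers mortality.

Tank effects are the obvious concern, but your randomised replicates cover them.

Judging removal by deaths can mislead when even a small remainder produces the maximum response, much as spare carrier protein hides transport defects in yeast. These fibres can pass about 5% of OsHV-1 despite its size, and permeate from a strong inoculum can kill as well as the feed, probably through saturation. That's why people needing noninfectious permeate start at 500 kDa and test its infectivity.

Such masking requires a dose on the plateau, however, and yours is on the slope. An assay that registers a halving will register a twentyfold drop. Use the single standard dilution for both fractions, matched to the same starting volume, and compare survival alongside your usual seawater controls.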